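## Multi-day ramps add origami aggregates

Multicomponent DNA origami in 18–24 mM MgCl2 folds mainly within a narrow temperature window. A 2.5-day ramp gives nearly the same monomer band as a 1–4 hour program confined to that window, but many more multimers and aggregates. The long ramp therefore costs both days and purity.

One possible, untested explanation is that finished structures associate while kept warm. They may instead stick together during slow cooling below 40 °C. A short program removes both stretches.

## Anneal only through the folding window

Light scattering is a workable way to find the window, though it isn't shown to beat gel screening.

1. Load 250 µL of folding mixture, with 10 nM scaffold and 100 nM staples, into a temperature-controlled fluorometer. Set excitation and detection to 350 nm.
2. Denature at 67 °C, then cool in 1 °C steps, recording for 30 minutes each. Faster cooling can shift the apparent window downward.
3. Take the steps with large intensity rises as your window.
4. For production, hold at 67 °C for 15 minutes, then step through the window at 30 minutes per degree, or up to an hour where the signal keeps climbing.
5. Cool quickly to 4 °C.
6. Run an agarose gel, because scattering cannot distinguish monomers from aggregates. Confirm the leading band's shape by electron microscopy.

Without a measurement, try 65–58 °C first for square-lattice strut designs. Other designs can fold slowly in the mid-50s, so a borrowed window can miss entirely.

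## Testing other folding systems

Split one mixture between the long ramp, the short program, and short programs with either a warm tail (2 hours/°C to 40 °C) or cool tail (39–4 °C, 30 minutes/°C). Cool quickly outside each tail. Finish together and compare equal gel loads. A tail that adds multimers implicates that stretch. Adopt the short program if it is cleanest with a comparable monomer band. If all are clean, choose by convenience. If folding is incomplete, widen the window or lengthen holds. If all aggregate, revisit magnesium.

## Limits and exceptions

The benefit is known qualitatively, for a few designs from one design tool. It isn't established for other salt or DNA concentrations, modified origami, hierarchical assemblies, or against overnight ramps. Nor is equal staple incorporation or function established.

A broad ramp is right for testing whether an unfamiliar design folds at all, when aggregates don't matter. Anneal longer within the window if scattering keeps rising and the gel shows incomplete folding. Keep an existing ramp if it gives clean, correctly folded monomers and time doesn't matter. Otherwise, find the window, anneal through it, and cool quickly.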